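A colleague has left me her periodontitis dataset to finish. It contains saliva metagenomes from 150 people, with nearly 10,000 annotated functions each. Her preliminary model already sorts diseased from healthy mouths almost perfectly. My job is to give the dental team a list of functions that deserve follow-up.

Microbial functions are heavily correlated, so quite different subsets can predict equally well. Her excellent accuracy therefore tells me little about whether a list would recur. I want functions that survive ten separate training splits, and for that I need ranks that barely wobble. Mean Gini importance is my first choice, as SHAP is more liable to leave the overlap empty.

Per split, I'll grow 20 forests with different seeds and validation holdouts, average their importances, and keep whatever precedes the elbow of the descending curve. I can locate that at the deepest dip below its end-to-end line. The survivors go through again, up to five passes altogether.

The near-perfect separation worries me here. I could prune down to three or four functions, see no decline in AUC, and have discarded much of what the dentists want. I'll keep every pass's overlap and read the early ones alongside the top scorer.

The case for Gini isn't settled across labs, so I'll hold the splits fixed and compare how frequently both metrics pick each function. Even dependable picks remain candidates until another cohort supports them.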